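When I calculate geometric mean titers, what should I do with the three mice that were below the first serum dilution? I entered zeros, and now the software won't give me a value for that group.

Replace each zero with half the reciprocal of your first dilution, and keep all three mice in the group. If you started at 1:100, enter 50, and if you started at 1:10, enter 5. The software fails because a geometric mean averages logarithms, and zero has no logarithm.

- Use the same rule for every group and time point, including any prebleeds.
- Plot individual mice on a log axis, with a dotted line at the starting dilution.
- Report the number of responders beside each geometric mean, since the substituted values are only a convention.
- State it in the methods, for example, "Titers below 100 were assigned a value of 50."

For comparisons, work with log-transformed titers. If those three mice make up much of the group, their identical values can distort the variance, so I'd use a Mann-Whitney test, or Kruskal-Wallis for several groups. If half or more are negative, lead with the responder count, because the mean then depends heavily on the number you assigned.

If you started at a fairly high dilution and have serum left, you could rerun those three from a lower one alongside naive serum to see whether they responded weakly. Otherwise, the substitution is all you need.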